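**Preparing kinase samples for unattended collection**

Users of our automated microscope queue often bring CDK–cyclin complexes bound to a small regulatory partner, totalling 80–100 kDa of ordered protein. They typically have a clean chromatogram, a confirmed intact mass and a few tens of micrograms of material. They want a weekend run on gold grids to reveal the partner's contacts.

Users usually queue whichever grid has the best ice, but its particles may all face one way, producing a smeared map.

1. Before plunging, supplement 0.4 mg/mL protein with 200 µM short, lysine-rich cryo-EM additive peptide, because it can diversify orientations without requiring concentrated protein.
2. Freeze untreated grids too, because the additive is not widely tested.
3. Reconstruct each condition in 3D from at least 500 movies, because ice quality cannot reveal missing views.
4. Queue only grids with widely distributed angles and streak-free maps, because tilting compensates incompletely.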